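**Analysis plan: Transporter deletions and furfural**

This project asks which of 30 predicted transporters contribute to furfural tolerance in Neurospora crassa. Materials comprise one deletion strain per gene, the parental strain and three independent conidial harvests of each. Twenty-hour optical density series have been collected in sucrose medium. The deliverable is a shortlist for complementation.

The natural first move is shortlisting by optical density, but that can overlook deletions whose sensitivity appears on agar. Because the miss rate is unestablished, we will assay every strain both ways at 0, 30 and 60 mM. Germination, lag, liquid endpoint inhibition and radial extension will be separate outcomes. Extension will be fitted over several days after recovery, and each mutant's treated-to-untreated rate ratio will be divided by the parental ratio. Parental variability will define cutoffs. Any replicated sensitivity qualifies a strain, while exclusion requires negative results in both formats.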